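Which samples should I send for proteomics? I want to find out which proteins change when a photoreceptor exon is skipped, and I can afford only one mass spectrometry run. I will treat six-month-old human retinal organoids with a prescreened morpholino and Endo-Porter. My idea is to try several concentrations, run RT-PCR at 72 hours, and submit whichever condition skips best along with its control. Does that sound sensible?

Picking the 72-hour winner could give you a list of proteins that respond to injury. An early comparison favors high concentrations, and toxicity rises from 25 µM upward. Meanwhile, a gentler dose can look useless, because skipping in day 180 organoids takes four weeks to build.

Use 10 µM morpholino plus 6 µM Endo-Porter once a week, and book the run for material collected at week 4. Put age-matched organoids on control morpholino with identical feeding. Compare lactate dehydrogenase release with untreated wells throughout, as tolerance of repeated doses at this age hasn't been established.

Don't economize by dosing once and rinsing. The continued rise after one dose may be a delayed effect, or it may need oligo remaining in the medium.

The evidence is narrow, covering one PROM1 exon 4 oligo in one line, so run RT-PCR on spare organoids at weeks 1 and 4 to see how yours behaves. If you wanted only a splicing result, sufficient early skipping would let you stop. For proteomics, submit week 4 samples with confirmed skipping and no clear toxicity.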